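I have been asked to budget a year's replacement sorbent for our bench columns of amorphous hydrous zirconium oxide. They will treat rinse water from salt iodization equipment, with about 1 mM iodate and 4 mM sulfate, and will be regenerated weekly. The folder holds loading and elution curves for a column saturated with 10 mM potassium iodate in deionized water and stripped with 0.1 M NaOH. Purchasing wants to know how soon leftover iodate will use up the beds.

Those curves come from strong, sulfate-free iodate, unlike our rinse water. The unstrippable residue depends on loading conditions, so carrying it over, as a percentage or per gram, would probably make me overorder. With our feed I expect lower capacity but almost complete stripping, possibly because sulfate blocks the irreversible sites. Before budgeting, I will saturate fresh oxide with actual rinse water, rinse, strip with 0.1 M NaOH, and divide released by bound iodate. I will repeat this, reconditioning with 0.1 M HCl, and base a provisional budget on any buildup after cycle one.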